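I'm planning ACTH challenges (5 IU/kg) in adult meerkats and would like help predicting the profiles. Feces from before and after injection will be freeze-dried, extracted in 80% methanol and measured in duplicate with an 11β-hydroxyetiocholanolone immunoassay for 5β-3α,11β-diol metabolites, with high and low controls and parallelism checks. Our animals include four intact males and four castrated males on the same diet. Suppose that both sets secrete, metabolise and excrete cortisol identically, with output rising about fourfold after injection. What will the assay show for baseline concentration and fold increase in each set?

Identical cortisol handling should give matching profiles in both sets. That could fail if the antibody appreciably bound testicular androgen metabolites, which would raise the intact males' baseline and shrink their fold increase. However, this assay targets the 5β-3α,11β-diol structure, and the main testosterone metabolites lack the 11β-hydroxyl group, so they should bind weakly and contribute little. Adrenal 11-oxygenated androgens can yield recognised metabolites, but castration leaves that source intact, and it also responds to ACTH. The straightforward prediction therefore holds. Expect similar baseline concentrations in intact and castrated males, and a roughly fourfold rise in both, with ordinary scatter between samples.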